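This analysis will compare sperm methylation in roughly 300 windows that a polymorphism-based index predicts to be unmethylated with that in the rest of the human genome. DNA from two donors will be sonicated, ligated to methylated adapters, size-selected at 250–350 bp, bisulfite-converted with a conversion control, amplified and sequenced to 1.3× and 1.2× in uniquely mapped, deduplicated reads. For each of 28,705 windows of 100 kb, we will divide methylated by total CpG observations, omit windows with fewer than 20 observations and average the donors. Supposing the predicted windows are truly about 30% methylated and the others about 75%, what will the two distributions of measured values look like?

Your coverage would be too thin for individual CpGs, so the question is how much pooling rescues it. A typical 100 kb window holds roughly 1,000 CpGs, giving around 1,200 observations per donor. Even allowing for correlated CpGs on the same read and uneven mapping, the sampling error after averaging donors should be roughly 1–2 percentage points, against a 45-point gap. At your 20-observation cutoff it would be nearer 7–10 points, but few windows should be that sparse.

Bisulfite damage and amplification can favour methylated fragments, which a conversion control would not reveal. That could shift the values upward by a few points, but it would take an extreme bias to bring these groups together.

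You should therefore see two clearly separated distributions, with the roughly 300 predicted windows centred near 30% and the remainder near 75%. Their widths will mostly reflect real differences among windows, with a few noisy outliers where mapping is poor, and sampling will cause almost no overlap. Plot each as its own density, because the predicted set is only about 1% of the windows and would barely show in a pooled histogram.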